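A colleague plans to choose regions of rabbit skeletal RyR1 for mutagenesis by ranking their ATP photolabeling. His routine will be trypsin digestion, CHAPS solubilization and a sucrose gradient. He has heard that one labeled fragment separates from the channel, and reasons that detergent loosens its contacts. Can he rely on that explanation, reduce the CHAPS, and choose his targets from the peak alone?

Using less detergent is the adjustment most people would reach for, and it might help. However, weakened contacts in detergent are only a possible cause. Cleavage itself or the long spin could also release the fragment, so the ranking should not depend on his explanation.

The loss itself is established. After solubilization in 2% CHAPS, most of the heavily labeled 70-kDa C-terminal fragment stays above a normally positioned peak. A peak-based ranking could therefore steer him away from a strong candidate.

He should reserve solubilized digest and compare proportional loads of it, the peak, the pooled other fractions and the pellet, alongside samples labeled with excess ATP. Depleted bands need locating and sequencing, because the calcium pump carries competable label in the same part of the gradient. He can then try totaling each fragment's competable signal, corrected for loading, and check the overall total against undigested channel.

Searching throughout the tube makes sense under any of these causes. He should choose his mutagenesis targets from that complete map.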